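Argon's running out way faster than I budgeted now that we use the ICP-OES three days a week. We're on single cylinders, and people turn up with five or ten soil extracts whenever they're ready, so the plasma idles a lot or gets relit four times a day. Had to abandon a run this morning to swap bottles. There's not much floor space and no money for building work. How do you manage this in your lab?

I don't have a lab of my own, but I'd start by batching samples into one or two booked sessions a week. A conventional ICP-OES uses about 15 to 20 L/min whether measuring or idling, so a large cylinder lasts only eight to ten hours. Four 20-minute warm-ups a day, three days a week, consume nearly half a cylinder.

1. Set a drop-off deadline and run everything consecutively, sharing calibrations where the extractant matches. Most filtered, acidified extracts will keep refrigerated for a week for metals, though check your method's holding time.

2. Have dilutions, standards and the sequence ready before ignition. Stay lit for gaps shorter than your warm-up and recalibration, usually about 30 minutes, and enable automatic shutdown after the final rinse.

3. Check consumption while the plasma is off. A 1 L/min standby purge empties a cylinder in about a week. Use the manufacturer's recommended shutdown mode, since a cooled detector may need purging to prevent icing.

4. Test for leaks with the instrument fully shut down. Pressurise the line, close the cylinder and watch the gauge for 30 minutes. If it falls, check the fittings with leak detection fluid.

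5. Fit a two-cylinder automatic changeover regulator. It needs only one more secured bottle position and prevents abandoned runs. Until then, check pressure before lighting. A 50 L cylinder loses roughly 20 to 25 bar per running hour, so start a four-hour session with at least 120 bar.

If consumption is still too high, ask whether your torch supports a reduced plasma flow, and recheck recoveries, because salty extracts are less forgiving. A liquid argon dewar replaces roughly a dozen cylinders in little space, but it loses around 1 to 3% daily and needs a ventilation and oxygen monitoring assessment. It makes sense only if demand stays high after batching.

Charging a start-up fee for runs outside the booked sessions will help the schedule stick.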